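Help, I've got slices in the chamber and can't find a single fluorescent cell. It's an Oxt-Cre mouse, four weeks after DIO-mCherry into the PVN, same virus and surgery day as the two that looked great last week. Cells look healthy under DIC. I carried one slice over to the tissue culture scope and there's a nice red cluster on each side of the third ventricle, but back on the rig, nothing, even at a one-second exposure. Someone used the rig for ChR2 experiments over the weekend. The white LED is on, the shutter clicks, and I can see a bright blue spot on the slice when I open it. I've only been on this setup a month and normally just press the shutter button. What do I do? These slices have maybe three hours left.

The rig is almost certainly still on the ChR2 filter cube. That blue spot is the giveaway: mCherry needs green or yellow excitation, and the tissue culture scope has already shown that your labeling is fine.

1. Close the shutter and keep the ACSF bubbling and flowing. Photograph the current settings before changing anything.
2. Find the filter turret or slider, usually above the objectives and below the eyepieces. Select the position labeled mCherry, Texas Red, TRITC, RFP or Cy3.
3. Open the shutter briefly and look at the spot on the slice. It should now be green or yellow. If the positions are unlabeled, step through them until it is.
4. If it stays blue, look for a separate excitation filter wheel or slider near the LED, which may be controlled by the software.
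5. Find the third ventricle at low power, then switch to fluorescence. Start around 100 to 200 ms exposure, since one second may now saturate the camera.

If the spot is green but you still see no cells, turn off the transmitted light, pull out the DIC analyzer and any IR filter in front of the camera, and check the LED intensity and display autoscaling. Open the field diaphragm too, as people often narrow it for ChR2 stimulation. Cells visible through the eyepieces but not on screen mean the problem is in the camera path or settings.

If no position gives green or yellow light, call the weekend user, who may have removed the cube and left it in a box nearby. Ask a labmate to help refit it.

Should you still be stuck after twenty minutes, move to another rig, or photograph the cluster on the tissue culture scope and patch that area with about 0.2% biocytin in your internal, confirming mCherry after fixation. Troubleshoot with just one slice and leave the rest in the holding chamber. This will probably take only a couple of minutes.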